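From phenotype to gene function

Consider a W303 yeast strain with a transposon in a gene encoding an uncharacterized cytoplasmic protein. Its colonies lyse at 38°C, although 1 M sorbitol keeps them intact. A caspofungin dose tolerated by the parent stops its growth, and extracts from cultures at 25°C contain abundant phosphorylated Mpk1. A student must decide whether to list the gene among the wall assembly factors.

The listing is premature, because glycerol-driven pressure against a reinforced wall can cause every one of these traits. Compare mutant and parent for loss of A600 in water containing 150 µg/ml Zymolyase 20T, including enzyme-free tubes. Measure intracellular glycerol in unstressed cells, corrected for density. Then delete both GPD1 and GPD2 to block glycerol synthesis, and retest the traits. Slow digestion, elevated glycerol and suppression together point to glycerol homeostasis. Quick digestion, ordinary glycerol and persistent traits support wall assembly. Until the results agree, claim only that the wall is under stress.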